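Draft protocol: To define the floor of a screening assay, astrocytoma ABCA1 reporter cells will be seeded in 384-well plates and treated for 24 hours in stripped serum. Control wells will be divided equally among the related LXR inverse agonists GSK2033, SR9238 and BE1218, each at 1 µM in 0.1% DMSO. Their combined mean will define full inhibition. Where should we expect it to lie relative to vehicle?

Comments: This average treats a shared name and chemistry as proof of a shared effect. Yet close analogues can move a receptor's target in opposite directions, probably because they favour different coregulator complexes. Averaging then cancels real responses.

Expect two populations of wells. GSK2033 and SR9238 fall below vehicle in this reporter, while BE1218 rises above it as a partial agonist. The mean will be too high, possibly even above vehicle, and its spread could make a usable assay look hopeless. The BE1218 finding is provisional and conflicts with earlier reports, so establish each sign locally instead of trusting "inverse agonist".

1. Run separate curves up to 1 µM in the screening cells and medium, including vehicle and T0901317.
2. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle).
3. Use TR-FRET for SRC1 recruitment to LXRβ as supporting evidence, expecting recruitment with BE1218.
4. Define the floor with a ligand whose response at the working concentration is negative beyond replicate error, with viability intact.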